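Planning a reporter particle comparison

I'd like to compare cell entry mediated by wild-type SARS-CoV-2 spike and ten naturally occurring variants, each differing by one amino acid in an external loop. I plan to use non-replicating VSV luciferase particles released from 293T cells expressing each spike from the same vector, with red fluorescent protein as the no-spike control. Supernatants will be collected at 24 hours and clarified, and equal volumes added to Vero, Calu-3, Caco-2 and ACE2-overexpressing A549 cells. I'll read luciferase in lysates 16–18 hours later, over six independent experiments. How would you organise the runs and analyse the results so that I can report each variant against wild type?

I'm starting from what an equal-volume comparison assumes. VSV reporters were built around an efficiently incorporated glycoprotein, and comparing supernatants works best when producers release similar numbers of particles with similar coats. Spike is incorporated less efficiently than VSV G, but all eleven constructs share the same tail, transmembrane region and vector, and budding is driven mainly by the matrix protein. I therefore expect broadly similar particle output.

Could one loop substitution change spike folding, processing or incorporation enough to matter? It could occasionally, and a twofold change in loading might explain a modest entry difference. However, naturally occurring surface substitutions are usually tolerated, and such an effect would still belong to the variant. It limits claims about mechanism without invalidating the comparison. A blot of pelleted particles for spike and matrix protein would help interpret any differences.

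I also wonder about residual G-coated input virus, which would pull ratios towards one. The no-spike control measures this directly. At a hundredfold above background it contributes only about 1%, so I'd worry only where signals fall within roughly tenfold of that control.

I'd keep the design. Each of the six experiments should use fresh preparations of wild type, all ten variants and the control, made together and tested on all four lines. I'd use three or four wells per condition, vary positions, put wild type on every plate, and confirm once by dilution that the chosen volume gives a linear response. I'd average technical wells, then analyse log luminescence separately for each line, with variant as a factor and experiment as a block, using Dunnett's comparisons against wild type. I'd report geometric mean fold changes with adjusted 95% confidence intervals, showing all six paired ratios and the background, and describe them as relative entry per volume of supernatant.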